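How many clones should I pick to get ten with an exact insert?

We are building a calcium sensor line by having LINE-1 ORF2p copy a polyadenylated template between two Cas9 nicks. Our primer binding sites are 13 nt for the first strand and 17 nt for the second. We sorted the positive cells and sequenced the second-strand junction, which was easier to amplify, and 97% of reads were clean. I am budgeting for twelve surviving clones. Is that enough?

Your two junctions come from separate priming events, and you measured the reliable one. For the first strand, ORF2p can apparently extend the genomic flap on the poly(A) tail, since it prefers that sequence and tolerates mispairing. The sensor still expresses, so sorting keeps those cells. With a 13 nt site, only about half may be clean at that end.

Sequence that junction before budgeting. Keep products tens of bases longer and at least 80 bp shorter than expected, and divide indel-free reads by all quality-passing reads. Assuming one insertion per clone and independent errors, the number needed on average is 10 divided by the product of the two clean fractions. With 0.50 and 0.97, that is about 21, and you should add a margin.

If you can repeat the editing, extend both sites to around 30 nt. A first-junction fraction near 0.80 would bring the average to about 13 clones, with similar insertion efficiency. Stretching to 50 nt can cost you insertions.

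Those fractions have limited support and vary by locus, so measure both again after any redesign. Verify your final clones with long reads across the sensor.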